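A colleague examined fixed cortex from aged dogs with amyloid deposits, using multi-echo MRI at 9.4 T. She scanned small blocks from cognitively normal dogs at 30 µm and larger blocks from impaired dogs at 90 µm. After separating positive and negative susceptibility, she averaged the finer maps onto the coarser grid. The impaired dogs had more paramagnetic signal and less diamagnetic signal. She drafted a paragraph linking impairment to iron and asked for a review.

The conclusion is premature, because impairment and acquisition resolution coincide. In fixed amyloid mouse cortex, DECOMPOSE-QSM gives higher paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|) at 90 µm than at 30 µm. The components move in opposite directions instead of canceling together, so identical tissue can produce her pattern. Evidence for this is limited, and canine deposits are often diffuse, so she must measure both the direction and the size of any shift in her material.

Her shared grid does not solve the problem. Averaging completed maps skips the bias that enters when coarse signals are reconstructed. I recommend the following, with steps 2 and 3 mattering most.

1. Return to the 30 µm complex data, denoise them and discard noisy late echoes. About 3–15 ms is a reasonable starting range. Treat the other group alike.
2. Crop k-space to 45, 60 and 90 µm while retaining the field of view.
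3. Run unwrapping, background removal, per-echo inversion and decomposition afresh on every version. Specify kernels in physical units and hold them constant.
4. In corresponding cortical regions, remove vessels and artifacts. Graph net susceptibility, PCS, |DCS| and the fraction |DCS|/(|DCS|+PCS) against voxel size, and read the bias from those curves.
5. Identify plaques on DCS, and divide their volume by region volume to obtain loading. In mouse tissue, expect 90 µm to lose over half the loading and nearly all the counts. Report plaque means apart from regional means, since coarse images favor large deposits.
6. Confirm that PCS plus signed DCS approximates the echo-averaged susceptibility, although this cannot validate the split. Check detections against manual labels and against amyloid and ferritin stains.

She should then compare the dogs at 90 µm only. A surviving PCS difference would be worth reporting, but calling it iron would need support from histology.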